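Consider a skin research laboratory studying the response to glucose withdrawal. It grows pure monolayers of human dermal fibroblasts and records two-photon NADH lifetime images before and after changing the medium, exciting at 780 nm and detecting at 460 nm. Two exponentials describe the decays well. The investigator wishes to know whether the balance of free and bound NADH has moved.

In keratin-rich cells, keratin's roughly 1.5 ns fluorescence can be mistaken for bound NADH, especially with excitation from about 780 nm upward. These cultures, however, contain only fibroblasts, which lack keratin. The conventional analysis therefore applies, with no need for new images or keratin controls.

Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response. Assign the fast term to free NADH and the slow term to bound NADH, and compare a₁/a₂ before and after withdrawal across replicate dishes. A decrease indicates a shift toward the bound form.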